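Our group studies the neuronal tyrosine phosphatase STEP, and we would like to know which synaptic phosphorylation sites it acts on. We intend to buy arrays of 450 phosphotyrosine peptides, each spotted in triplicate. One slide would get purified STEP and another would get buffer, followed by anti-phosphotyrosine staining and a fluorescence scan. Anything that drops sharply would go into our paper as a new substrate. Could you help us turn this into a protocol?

The biggest change I would make is to add an assay in solution. Your scanner will tell you how much antibody bound, and a drop does not by itself show that STEP removed a phosphate. With another tyrosine phosphatase, XopH, a mutant that is inactive in solution may even give more array hits than the active enzyme. That excess could be a one-off, but you can readily check how STEP behaves.

First, purify a STEP catalytic mutant and order at least six slides. Give two buffer, two active STEP and two the mutant, with both proteins at the same concentration. A reasonable choice is 10 µg/mL for 2 hours. Your triplicate spots share a slide, so they say nothing about differences between slides.

Next, express each peptide's loss as 1 − (treated signal / buffer signal). Pick one threshold, for example 70%, and use it for enzyme, for mutant and for one buffer slide against the other.

Let those comparisons direct you. Hits between buffer slides, or disagreement between duplicates, mean that staining and normalization must be sorted out first. Hits confined to active STEP are ready for confirmation. If the mutant gives hits repeatedly, try removing bound protein before staining, with 20 minutes in 6 M urea and 20 minutes in 3 M urea, and wash the buffer slides identically. If the signal returns, protein was masking the epitope. If it does not, find out whether the mutant preparation makes product in solution.

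Finally, have your chosen hits made as soluble peptides, together with an established STEP substrate and a non-hit selected at random. React them at 0.5–50 µM, stop aliquots at several times between 1 and 120 minutes in a final 1% trifluoroacetic acid, and measure phosphorylated and dephosphorylated peptide by HPLC.

In the paper, present the array list as candidates, and reserve "new substrate" for peptides whose product you have measured.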